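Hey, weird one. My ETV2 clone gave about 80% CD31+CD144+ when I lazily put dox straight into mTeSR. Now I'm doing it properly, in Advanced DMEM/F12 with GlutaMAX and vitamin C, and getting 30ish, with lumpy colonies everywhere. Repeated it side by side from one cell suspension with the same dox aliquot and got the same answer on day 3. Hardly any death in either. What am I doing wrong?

It's probably the Advanced DMEM/F12. Your mix suits CHIR protocols but can be poor for direct ETV2 induction, and the lumps are likely unconverted cells. Its insulin can lower purity, though that's only part of it, since mTeSR has insulin too.

Seed single cells evenly at 100,000 to 300,000/cm² in mTeSR with ROCK inhibitor. Next day, when nearly confluent, switch to plain DMEM/F12 with only 1 µg/mL dox for three days. Expect some cell loss, and recover numbers in endothelial medium afterward.

This doesn't hold in every lab, so compare day 3 purity and yield against mTeSR. If purity stays low, stain ETV2 at 24 hours and titrate dox if it's weak. If ETV2 is fine, try 50 to 100 ng/mL FGF2 with or without 50 ng/mL VEGF, or two days of 6 µM CHIR first.

Or keep inducing in mTeSR and switch to endothelial medium on day 3. That's a legitimate protocol, and 80% is good.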